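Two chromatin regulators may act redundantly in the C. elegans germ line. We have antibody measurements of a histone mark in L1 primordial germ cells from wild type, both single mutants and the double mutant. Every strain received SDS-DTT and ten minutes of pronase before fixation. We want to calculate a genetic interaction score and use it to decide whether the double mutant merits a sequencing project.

Most people would first compute E = log(double) − log(A) − log(B) + log(wild type) from mean intensities, reading a negative value as synergistic loss.

However, background-corrected intensity is roughly abundance multiplied by antibody access, p. Therefore:

E(measured) = E(true) + log[p(double) × p(wild type) / (p(A) × p(B))].

Equal access removes the last term, but equal time does not ensure equal access. Apparently normal strains can require anywhere from 7 to 30 minutes, so a slow double mutant can create an interaction by itself.

It follows that time must vary while the extent of digestion is matched. Repeat the preparation, viewing 1–2 µL from every tube every few minutes. When fragments and single cells begin accumulating, quench that tube with 900 µL serum-containing L-15, wash and fix.

Neighboring nuclei should share p, so calculate E from per-worm averages of germ-to-nearest-somatic ratios, assuming somatic abundance is independent of genotype. Division fails as p approaches zero, so an unstained strain still intact at 30 minutes yields no score. Because the timing evidence is informal, also check whether one strain's ratios drift with digestion time.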